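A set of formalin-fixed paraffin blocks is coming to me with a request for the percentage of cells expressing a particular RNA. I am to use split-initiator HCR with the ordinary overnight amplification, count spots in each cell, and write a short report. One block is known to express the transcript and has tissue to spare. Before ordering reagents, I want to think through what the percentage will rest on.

A rushed percentage could include cells that contain none of this RNA. With the standard 60 nM of each hairpin, overnight amplification can add nonspecific spots to FFPE sections, and I need to measure how many in this tissue.

I will use the expressing block to set 6 nM against 60 nM on adjacent sections, running each with probes and without. Per 100 µL of buffer, that is 0.2 versus 2 µL of each 3 µM stock. A hairpin-free section will display autofluorescence. Incubation time, quenching and imaging stay fixed.

Should the slides bear it out, I can safely write, "Lowering the hairpin concentration reduced probe-independent spots while preserving signal in positive cells." Writing "Dilution stopped hairpins sticking to the tissue" would go too far, as these controls cannot tell sticking from untriggered polymerization. Calling spots molecules would also take a separate validation.

My fallbacks are 60 nM, if it is clean and dilution sacrifices real signal, or a trial of 20 nM if both disappoint. If true spots hold and false ones are few at 6 nM, the report will use 6 nM.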